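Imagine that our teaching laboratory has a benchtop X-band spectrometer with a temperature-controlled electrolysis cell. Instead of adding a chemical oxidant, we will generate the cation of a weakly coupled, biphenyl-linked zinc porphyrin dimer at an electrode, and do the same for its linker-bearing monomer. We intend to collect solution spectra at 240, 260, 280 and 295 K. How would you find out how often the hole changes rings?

The usual approach exchanges only the nitrogens, and it can fit badly, even for the monomer. Room temperature gives you no warning, since halved nitrogen couplings with monomer widths look fine. Making the cation at an electrode changes none of this.

Remember that hopping averages every coupling, including unresolved proton couplings of about 1 MHz. Perhaps the dimer fit suffers from ignoring that modulation. Or perhaps it merely lacks the protons' static Gaussian broadening, which would account for the monomer as well. A better fit with protons won't pick between these, nor certify the rate.

So send frozen samples of both cations for ¹H ENDOR. Simulate the spectra with distributed point dipoles, retaining the DFT pattern within each fragment but fitting the porphyrin's spin fraction, because DFT gives the linker too much. Exchange the five largest isotropic proton couplings with the four nitrogens on each site. One route to the leftover width is to fit the monomer identically with hopping switched off. Fix that width, and fit the rate only at temperatures where a delocalized dimer of similar size stays sharp.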